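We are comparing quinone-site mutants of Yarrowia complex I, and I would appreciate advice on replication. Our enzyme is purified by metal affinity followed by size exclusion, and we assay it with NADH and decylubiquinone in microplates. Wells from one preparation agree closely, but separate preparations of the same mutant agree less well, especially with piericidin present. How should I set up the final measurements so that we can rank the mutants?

Switch the electron donor to deamino-NADH before adding more replicates. Your batches may carry different amounts of NDH2, an alternative NADH dehydrogenase that can co-purify through both steps and is unaffected by piericidin. Averaging would preserve its contribution and could make inactive mutants seem active and resistant. Deamino-NADH essentially excludes it.

For every batch, combine 0.5 µg/mL enzyme and 200 µM decylubiquinone in your lipid-containing assay buffer at 32 °C. Start with 200 µM deamino-NADH, with or without 1 µM piericidin A. Specific activity in µmol/min/mg equals the absolute change in A340 minus A380 per minute, divided by the product of 4.81, the path length in cm and the enzyme concentration in mg/mL.

To check the explanation, include NADH wells and look for piericidin-insensitive activity unique to them, along with an extra SDS-PAGE band near 60 kDa. Avoid subtracting each mutant's inhibited rate, because quinone-site changes can cause real resistance.

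Rank only mutants whose deamino-NADH rates clearly exceed inhibited wild type. Group the others as undetectable, without scaling them to complex I content.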